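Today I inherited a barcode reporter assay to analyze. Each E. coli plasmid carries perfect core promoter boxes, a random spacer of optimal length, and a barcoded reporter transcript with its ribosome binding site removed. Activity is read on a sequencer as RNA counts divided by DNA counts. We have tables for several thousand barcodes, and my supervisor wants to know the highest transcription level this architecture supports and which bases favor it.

Dividing by DNA corrects for abundance, but it cannot supply a value for a variant whose cells never grew. Removing translation doesn't settle that worry, because heavy transcription or the RNA itself might be harmful. Most of this library could be absent, leaving an artificially low top ratio and an excess of motifs that restrain transcription.

I need to go back to the transformation. I'll assemble our design, a poorly spaced version, and a version without boxes in parallel replicates, using equal DNA and the same competent cells. Plating aliquots will give me estimated survival as our yield over control yield. I'll then compare spacer composition across at least several dozen clones each. The boxless pool accounts for oligo bias, while 1/4^k gives the chance frequency of k defined bases at one site.

Support for this effect comes from one fluorescent reporter system, so I won't assume it applies. But if yield drops beyond replicate error or composition shifts, I'll present our top ratio as a lower bound and test enriched motifs by fixing them in new random libraries.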